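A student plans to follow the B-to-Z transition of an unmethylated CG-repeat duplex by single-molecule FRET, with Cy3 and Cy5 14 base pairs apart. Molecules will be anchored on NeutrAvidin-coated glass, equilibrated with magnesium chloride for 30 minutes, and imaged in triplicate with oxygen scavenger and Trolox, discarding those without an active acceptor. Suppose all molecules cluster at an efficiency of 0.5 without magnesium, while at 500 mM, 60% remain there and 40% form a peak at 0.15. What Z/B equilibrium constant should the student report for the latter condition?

An efficiency of 0.15 lies close to where donor-only molecules appear, since a bleached or missing Cy5 leaves just a little Cy3 leakage in the acceptor channel. Counting these as Z-DNA would inflate the constant. Here, however, molecules without an active acceptor are discarded, and the low peak is absent without magnesium, so it can be assigned to a real change in conformation.

The direction also fits. Z-DNA rises about 0.37 nm per base pair, compared with 0.34 nm for B-DNA, and its altered twist repositions the dyes, so lower transfer is reasonable. High magnesium is also a condition that favours the Z form in CG repeats.

The peak at 0.5 is therefore B-DNA and the peak at 0.15 is Z-DNA. The efficiencies identify the states, while their populations give the constant:

K = [Z]/[B] = 0.40/0.60 ≈ **0.67**.

The student should report this dimensionless value for 500 mM magnesium chloride, with the temperature and the spread across triplicates. It corresponds to a free energy change of about +1.0 kJ/mol at 25 °C, slightly favouring B-DNA.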